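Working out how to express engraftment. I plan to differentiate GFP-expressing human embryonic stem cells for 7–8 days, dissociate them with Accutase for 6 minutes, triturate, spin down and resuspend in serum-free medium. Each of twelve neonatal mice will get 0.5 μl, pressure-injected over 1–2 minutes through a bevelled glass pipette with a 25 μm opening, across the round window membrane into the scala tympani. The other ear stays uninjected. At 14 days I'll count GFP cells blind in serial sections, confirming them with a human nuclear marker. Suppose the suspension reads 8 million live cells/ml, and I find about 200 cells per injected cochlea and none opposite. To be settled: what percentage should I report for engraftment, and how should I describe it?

Let's start with the denominator. At 8 million live cells/ml, 0.5 μl holds 4,000 cells, so 200 is 5%.

What does our numerator respond to? Green fluorescence alone could come from autofluorescence or macrophages carrying graft debris. Requiring an intact nucleus with the human marker largely excludes both. If no graft had survived, we would expect scattered debris and essentially no double-positive cells, as in the opposite ear. We can trust the count, provided each nucleus is counted once across sections.

Could the tip have killed most of the dose? Our flow is about 4–8 nl per second through an opening roughly twice a cell's diameter. That gives a wall shear stress of roughly 3–5 Pa, lasting a fraction of a second near the tip. Wholesale rupture of single cells is unlikely under those conditions, so shear is a poor reason to discard the denominator.

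We still haven't followed individual cells, though. Some may settle in the pipette or leak from the cochlea, while surviving progenitors may divide. Two doublings would turn 50 founders into our 200, so the ratio cannot tell us what fraction survived.

We should report about 200 human cells per cochlea at 14 days, equivalent to about 5% of the nominal dose of 4,000 live cells, with none detected contralaterally. We should call this net graft yield and give the cells' locations, since presence in the scala tympani does not establish integration. Counting live cells in a mock ejection would refine the delivered dose.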